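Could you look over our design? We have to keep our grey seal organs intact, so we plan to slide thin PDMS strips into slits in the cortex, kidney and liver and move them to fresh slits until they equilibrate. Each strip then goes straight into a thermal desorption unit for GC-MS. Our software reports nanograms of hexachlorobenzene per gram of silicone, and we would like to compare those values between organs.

Add two weighings per strip. Silicone touching intact tissue still absorbs lipid, and the desorber releases analyte from that lipid along with analyte from the polymer.

Record each clean, dry strip's mass, m, on a microbalance. On retrieval, wipe it, give it a quick water rinse, dry it and weigh it promptly, before desorption. Divide the increase by m to obtain f. Replace the software's value with A/[m(1 + Kf)], using the blank-corrected amount A and your compound's lipid/PDMS partition coefficient K. A value of 23 is a rough stand-in.

Never carry f from one organ to another or predict it from fat content. Organs can differ twofold or more, and brain tends to give about half the gain of kidney despite being fattier. That gap alone would raise your kidney-to-cortex ratio by around 7%, and liver may be biased further.

Support for these sizes is limited and comes from homogenates, so let your own replicate and blank strips establish them. Also confirm that two strip thicknesses agree after correction, since unmixed tissue equilibrates slowly.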